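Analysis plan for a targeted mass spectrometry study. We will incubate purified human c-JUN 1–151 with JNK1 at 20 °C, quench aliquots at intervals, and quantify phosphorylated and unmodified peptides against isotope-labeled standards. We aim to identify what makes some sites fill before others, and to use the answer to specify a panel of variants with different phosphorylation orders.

The customary analysis would regress each site's rate on its distance from the docking motif. We will not rely on that, because the nearer sites also have different sequences. In this fragment, local sequence outweighs distance among downstream sites, so a convincing trend could still lead to the wrong variants.

Because the picture is inconsistent across laboratories, our primary comparison will be between time courses for the native protein and one with the S63/S73 and T91/T93 segments transposed, including their flanks. All sites will remain downstream of the motif, since the strong suppression of upstream sites would obscure the comparison.

Each construct will have its own peptide standards, and site-localizing fragment ions will distinguish neighboring phosphates. We will calculate occupancy as the amount phosphorylated at a site divided by the total of all forms covering it. Half-times and their uncertainties will come from independent reactions.

If the serines lead in both constructs, the panel will rearrange whole segments. If the nearer pair leads in both, it will vary spacing. Any intermediate outcome will commit us to varying both.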